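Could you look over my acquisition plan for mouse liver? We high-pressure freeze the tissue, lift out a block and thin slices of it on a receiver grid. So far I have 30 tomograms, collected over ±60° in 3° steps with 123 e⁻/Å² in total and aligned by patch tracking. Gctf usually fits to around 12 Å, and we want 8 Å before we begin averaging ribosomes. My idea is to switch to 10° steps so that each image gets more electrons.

Keep your tilt scheme and put the effort into thinner slices. Between about 1 and 9 e⁻/Å², extra dose makes the CTF fit of an untilted lamella image more confident but hardly changes its maximum resolution. That limit follows local thickness, plausibly because a deep specimen spans enough defocus values to smear the outer Thon rings.

1. In every series, pick the image at zero tilt relative to the lamella plane. Allow for any pretilt, since this may differ from stage zero.
2. Write down its Gctf score and its fitted resolution as two distinct measures.
3. Measure the distance between the slice surfaces in the corresponding tomogram.
4. Graph fitted resolution against that distance. Expect scatter, although at your dose thickness may explain over half the variance.
5. Read off the thickness corresponding to 8 Å, then mill to it or collect only where the tissue is already that thin. This step matters most. If the graph is inconclusive, 180 nm is a sensible initial upper limit for averaging, though it guarantees no particular fit.
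6. Measure the new slices and verify that both thickness and fit improved. Compare exposures only between equally thick areas, and never count a better score as finer resolution.

Choose the increment by what alignment and averaging need. Over ±60°, you record n = 120/increment + 1 images, each receiving the total dose divided by n. Your scheme gives 41 images at 3 e⁻/Å², whereas 10° gives 13 at about 9.5 e⁻/Å². Such coarse steps tend to worsen patch tracking, ribosome template matching and the final average, so 3° remains a good default.

This guidance comes from a narrow range of cellular samples, and the thickness relationship is a correlation. Step 6 is therefore your test for lifted-out tissue. Do not assume that high-tilt images are equally indifferent to dose.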